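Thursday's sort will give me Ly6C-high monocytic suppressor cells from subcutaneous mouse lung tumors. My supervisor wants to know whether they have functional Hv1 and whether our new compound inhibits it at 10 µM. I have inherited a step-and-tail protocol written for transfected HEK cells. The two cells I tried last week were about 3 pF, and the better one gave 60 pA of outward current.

Sixty picoamperes leaves hardly any tail. Residual leak would bias reversal toward zero, so the HEK criteria would have me rejecting good cells. I won't require reversal or a large step current.

I need strong activation, briefly. I'll hold at −80 mV and sweep from −60 to +150 mV in two seconds, every 15 seconds, using heavily buffered impermeant-ion solutions, pH 6.2 in the pipette and 7.4 in the bath. Each sweep gets its own leak line, fitted from −60 to −30 mV and subtracted everywhere. My readout is the remainder at +145 mV, averaged over three steady sweeps.

Identity has to come from behavior. Baths at pH 6.4, 6.2 and 5.7 should push threshold upward and reduce current, with recovery at 7.4. Then I'll measure the fraction surviving our compound against time-matched vehicle. ClGBI at 200 µM lingers, so it comes last and should leave about a quarter.

I can't distinguish block from slower opening this way. Any cell sturdy enough for steps will get those too.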